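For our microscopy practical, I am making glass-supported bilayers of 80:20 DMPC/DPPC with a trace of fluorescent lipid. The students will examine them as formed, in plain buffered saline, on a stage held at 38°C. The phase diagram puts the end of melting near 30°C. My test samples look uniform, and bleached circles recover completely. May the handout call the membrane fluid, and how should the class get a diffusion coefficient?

Your label is on a lipid, and no protein is ever attached to the membrane. Phase diagrams can mislead when a protein such as neutravidin binds anchor lipids just above the melting range, apparently creating tiny gel domains that leave recovery complete. Your samples have no coupling step, so the lipid diagram is the appropriate guide. Together with your observations, it justifies calling the membrane fluid.

Have the class proceed in the ordinary way. Let each sample equilibrate, and confirm 38°C in the chamber. Record a few baseline frames, briefly bleach a uniform circle of measured radius w, and follow the signal until it levels off. Subtract background and correct for fading using an unbleached region.

The mobile fraction is (final − postbleach)/(prebleach − postbleach), which should be close to one. Students then read the time t at which half the recovery has occurred and calculate D = 0.224w²/t. Ask them to average several spots and quote the temperature with their answer. There is no reason to add atomic force microscopy.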